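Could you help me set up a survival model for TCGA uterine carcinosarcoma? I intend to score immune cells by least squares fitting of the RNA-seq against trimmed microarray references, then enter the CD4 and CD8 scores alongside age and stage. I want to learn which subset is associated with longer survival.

Correlate the two scores before modeling survival. In this cancer they run against each other, probably because hugely expressed genes shift signal between similar references, and your hazard ratios could inherit that artifact.

If Pearson's r is -0.3 or lower, collect each tumor's top remaining signature gene, exclude them all from every tumor and reference, and refit. Repeat until r rises past -0.3. This is workable, but it isn't known to make scores more accurate, and the resulting r is no validation. Check against staining for both subsets before crediting either with longer survival.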